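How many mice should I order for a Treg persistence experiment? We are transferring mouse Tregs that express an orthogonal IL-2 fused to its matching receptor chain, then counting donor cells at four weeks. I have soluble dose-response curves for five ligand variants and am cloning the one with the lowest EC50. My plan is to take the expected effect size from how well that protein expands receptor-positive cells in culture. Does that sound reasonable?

Picking by soluble EC50 is customary, but it can rank fusions backwards, so your expected effect may not exist. Once permanently tethered, a potent ligand can leave cells nearly starved while a weak one sustains them. The evidence is narrow, so check before ordering animals. Cross your variants, weak ones included, with several linkers and withdraw cytokine alongside starved and fed controls. Rank by the reporter-positive fraction on day five divided by that on day one, confirming with Bcl-2 and dye dilution. Then pilot the winner in mice to estimate effect size and variance.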